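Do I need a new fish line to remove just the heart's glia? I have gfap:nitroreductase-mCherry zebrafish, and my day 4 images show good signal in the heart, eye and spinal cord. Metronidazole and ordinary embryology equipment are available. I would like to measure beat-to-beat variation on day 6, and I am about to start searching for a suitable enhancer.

Inject the metronidazole into the caudal vein of the larvae you already have. That vessel drains to the heart, and this route can remove cardiac cells without detectably dimming the retina, whereas soaking exposes both. Don't be deterred by whole-body dilution, which can understate what the heart initially receives. Likewise, entering neural tissue does not guarantee a lethal dose there. Use the lowest effective dose during days 3 to 5, then compare heart and retinal mCherry with vehicle-injected siblings. Evidence for sparing is limited, so examine the brain and spinal cord too.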